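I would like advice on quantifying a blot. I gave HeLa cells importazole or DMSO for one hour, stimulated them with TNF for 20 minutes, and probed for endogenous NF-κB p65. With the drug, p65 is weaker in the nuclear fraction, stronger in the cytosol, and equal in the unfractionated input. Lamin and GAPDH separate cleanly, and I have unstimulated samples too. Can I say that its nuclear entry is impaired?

Yes, the straightforward reading fits. These blots become harder to interpret when the cargo comes from a transiently transfected plasmid, because importazole can lower its abundance and weaken both fractions. Reports of that effect are mixed, so it is checked in whole lysate. Your p65 is endogenous, and your inputs already show an unchanged total. You are looking at redistribution and need no tagged comparison construct.

1. Use exposures in the linear range, and normalize nuclear p65 to lamin and cytosolic p65 to GAPDH.
2. Confirm that TNF raises nuclear p65 in the DMSO samples, which shows that the stimulus worked.
3. Compare that rise directly with the rise under importazole, and present the cytosolic signal as supporting evidence.
4. Collect at least three independent experiments, keeping the input lanes in each, and plot the paired values.

If the pattern holds, report that importazole impairs TNF-induced nuclear accumulation of p65, consistent with a role for importin β1. Immunofluorescence would be a convenient second readout.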